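A cloudy bacterial suspension can sit almost unchanged for an hour with a mutant wall-digesting enzyme, then clear rapidly, possibly because damage must build up first. A run just long enough for the normal enzyme labels the mutant inactive. In general, a test that ends during a lag reports postponed activity as lost activity.

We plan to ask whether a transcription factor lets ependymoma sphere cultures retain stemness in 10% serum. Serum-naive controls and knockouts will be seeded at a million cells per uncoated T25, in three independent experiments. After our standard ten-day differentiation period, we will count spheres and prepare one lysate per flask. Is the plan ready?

Here too, a standard period is being applied to a response of unknown speed.

| Enzyme assay | Serum assay |
|---|---|
| Run timed for normal enzyme | Standard ten days |
| Suspension still cloudy | Culture flat and dying |
| Late clearing | Possible sphere regrowth |
| Mutant wrongly called inactive | Control wrongly called differentiated |

Note the last row: underestimating the control would make the gene seem unimportant. Some H3K27M glioma controls regrow spheres only after two to three weeks of die-off. Whether ependymoma does so needs checking.

First pilot the controls with weekly imaging, returning floating cells at feeds. Allow at least four to five weeks in serum, and compare sphere counts once controls have regrown. If they haven't after a few months, choose another readout. Make separate lysates of spheres and adherent cells, since attached controls might silence the factor, as glioma cells can.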